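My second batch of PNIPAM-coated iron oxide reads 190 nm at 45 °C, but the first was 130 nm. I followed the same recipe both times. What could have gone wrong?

Most likely the second batch is clustering more. At 45 °C, PNIPAM is collapsed and sticky, so small differences in salt, concentration or heating can change the size considerably.

Run both batches at 25 °C and then 45 °C, at about 0.05 mg/mL in the same water, using a preheated holder and ten minutes of equilibration. If they now agree, the difference was in the measurement. Otherwise, consider these causes:

1. If they match cold but differ hot, suspect leftover salt or free polymer. Wash three times with cool deionised water by magnet or centrifuge, then remeasure.
2. If the second batch is also larger cold, with a higher PDI, the cores probably clustered before or during coating. Sonicate briefly in a cool bath and spin gently to remove large clusters. Next time, coat freshly dispersed cores without drying them.
3. If the difference survives both treatments, the coating may differ. A thicker shell gives a larger but narrow, reversible size, while sparse coverage tends to give continued growth when hot. Compare polymer content by TGA, and check initiator age and degassing before remaking it.

If it is still unclear, TEM will show whether the cores differ in size or clustering. Keep some of the first batch to run alongside future ones.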